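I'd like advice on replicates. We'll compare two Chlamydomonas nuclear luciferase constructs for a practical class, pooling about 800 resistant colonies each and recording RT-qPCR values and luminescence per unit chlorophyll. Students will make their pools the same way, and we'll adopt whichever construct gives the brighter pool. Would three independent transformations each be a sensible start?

Differences in culture density are already covered by your chlorophyll correction. What catches my eye is the averaging of clones that may mostly be silent, which can push a signal into background. That is probably why RT-qPCR sometimes misses construct differences in such pools, though evidence is slim and labs' results vary.

It could happen to your RNA values, but to mislead you it would have to enter your decision. You're choosing on brightness alone, and silent clones are properly part of what the students will get.

Go ahead with three transformations per construct, paired on separate days. Grow each pool overnight, subtract the parent's luminescence as usual, and count each transformation as one replicate. Check that the ranking repeats in your hands, and adopt the brighter construct.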